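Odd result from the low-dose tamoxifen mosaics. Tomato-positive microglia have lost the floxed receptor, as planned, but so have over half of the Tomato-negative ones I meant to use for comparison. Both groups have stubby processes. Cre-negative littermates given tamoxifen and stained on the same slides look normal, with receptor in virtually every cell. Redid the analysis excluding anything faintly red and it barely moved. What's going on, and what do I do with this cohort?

Most likely, Tomato is underreporting deletion. The reporter and receptor loci recombine independently, so low-dose tamoxifen can hit one without the other, and tamoxifen-independent CreER activity can add to that. Excluding faint red cells wouldn't fix either.

The other serious possibility is that intact neighbors have become reactive and downregulated the receptor, especially if it's a homeostatic one like P2RY12. Common Tomato reporters recombine very easily, so this deserves testing.

To distinguish them, sort Tomato-negative microglia from a remaining animal and measure the floxed exon by genomic qPCR or ddPCR against Tomato-positive and Cre-negative cells. A missing exon means hidden deletion, while an intact one means downregulation. With only fixed tissue, try BaseScope for the deletion junction, if that transcript is stable.

Keep the cohort, but drop Tomato-negative cells as wild-type controls. Compare Cre-positive mice with their Cre-negative littermates, using animals as your n, and describe it as widespread receptor loss. Also score morphology blind by receptor staining. If receptor-positive cells are stubby too, suspect a tissue-wide or CreER effect. These mice alone can't establish cell autonomy.

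Next time, pilot doses three and ten times lower, checking receptor loss directly. Include oil-only Cre-positive mice for leak and tamoxifen-treated CreER mice without the floxed allele for driver effects. If leak is substantial, consider a tighter driver such as Tmem119-CreERT2.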